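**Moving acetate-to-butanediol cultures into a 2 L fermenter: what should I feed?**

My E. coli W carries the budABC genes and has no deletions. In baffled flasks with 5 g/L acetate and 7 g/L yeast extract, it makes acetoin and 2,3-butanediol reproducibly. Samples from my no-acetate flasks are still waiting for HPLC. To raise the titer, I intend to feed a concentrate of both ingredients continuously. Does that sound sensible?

Analyze those waiting samples, because they may contain almost as much diol as the others. Feeding extract would then scale up production from extract, which no correction can turn into acetate conversion.

Switch to buffered mineral medium containing trace metals, 5 g/L acetate and 0.88 g/L aspartate. Add vitamins (mg/L): thiamine 4.5, riboflavin 0.53, nicotinic acid 7.5, pantothenate 6.8, pyridoxine 1.75, biotin 0.075 and folate 0.05. Omitting them can cost half your reactor yield. Preferably delete ldhA and adhE too, even for an aerated vessel.

Aspartate requirements vary by strain and the evidence is modest, so first find your minimum in paired flasks, including a zero dose.

Passage twice in the new medium, then transfer washed, exponentially growing cells at OD600 0.5. Hold 30°C and pH 7, and pulse only acetate, back to 4 g/L. Aspartate needs no replenishing, and substrate-limited continuous culture is a poor choice.

Sum both diols, deduct the acetate-free value and divide by total acetate consumed. Roughly 0.07–0.09 g/g is a reasonable target.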